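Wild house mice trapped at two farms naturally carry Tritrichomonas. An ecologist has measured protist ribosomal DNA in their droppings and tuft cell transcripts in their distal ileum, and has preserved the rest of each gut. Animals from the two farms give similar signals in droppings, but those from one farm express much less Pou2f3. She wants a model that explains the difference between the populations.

Begin with where the signal originates. Tritrichomonas lives mainly in the cecum, and succinate from the protists stimulates ileal tuft cells. Write expression as roughly E = a + b log C, where C is cecal copies per gram.

Droppings give F = sC, where s summarizes shedding. Nothing holds s constant, and mucus-associated protists may be underrepresented. If C halves while s doubles, F stays put and E falls. Substituting F for C therefore makes a difference in burden resemble altered metabolism or immune suppression.

Other substitutes also fail. Amplification from ileal contents is unreliable, and cecal succinate depends so loosely on burden that it can stay high while E declines.

It follows that C must be measured directly. Run ribosomal DNA qPCR on about 150 mg of cecal contents and fit log expression = a + b log C + farm + sex. A shared line supports burden, whereas a farm gap at overlapping burdens suggests something more.

This reasoning rests on thin, correlational evidence from laboratory mice. Check it by fitting F separately, remembering that genus-level primers also count species that secrete no succinate.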